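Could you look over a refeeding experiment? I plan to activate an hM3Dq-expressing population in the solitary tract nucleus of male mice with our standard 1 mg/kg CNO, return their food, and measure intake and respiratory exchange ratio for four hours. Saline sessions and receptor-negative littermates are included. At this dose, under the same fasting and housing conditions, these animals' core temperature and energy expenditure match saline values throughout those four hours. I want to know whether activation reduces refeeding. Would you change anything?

Your mice keep a normal temperature and energy expenditure for the whole test, and that settles the dose. A lower one is needed when activation also cools the animals or reduces expenditure, as happens near 1 mg/kg with BDNF neurons of the medial solitary tract nucleus. Reduced eating is then hard to interpret. Your preparation has no such suppression to separate from the feeding response. Counterbalance the saline and CNO sessions, inject the littermates on the same schedule, and run the four-hour test at 1 mg/kg as planned.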